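Scraping the lining from a mouse intestine takes moments, yet even when the scrapings are frozen, the transporter LAT4 can be too degraded to measure. Scraping probably mixes broken cells with digestive enzymes. Quick handling may offer little protection when a target stays beside something that consumes it.

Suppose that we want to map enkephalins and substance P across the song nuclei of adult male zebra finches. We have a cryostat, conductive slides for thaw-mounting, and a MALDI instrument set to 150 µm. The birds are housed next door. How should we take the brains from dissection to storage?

This tissue also holds both target and consumer, which will react whenever conditions permit. For LAT4, read neuropeptides, and for digestive enzymes, brain peptidases. A nucleus rich in peptide could look empty.

Intestine can be washed, but these enzymes must be disabled where they lie. In rats, snap-freezing at one minute loses labile peptides that heating first preserves. Finches probably behave similarly, so begin conductive heating at 95 °C within a minute of decapitation, complete the cycle, and then freeze. Pilot this against snap-frozen brains, where heating should raise intact substance P and lower its 1–9 fragment. Rat anatomy survives well enough for 150 µm imaging, but confirm that the song nuclei do too.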